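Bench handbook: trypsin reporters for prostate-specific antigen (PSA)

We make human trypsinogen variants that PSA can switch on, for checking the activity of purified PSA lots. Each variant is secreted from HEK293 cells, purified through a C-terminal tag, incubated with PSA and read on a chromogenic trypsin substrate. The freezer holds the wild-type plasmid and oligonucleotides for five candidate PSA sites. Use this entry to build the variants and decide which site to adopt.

1. Keep trypsinogen's entire acidic, enterokinase-cleavable propeptide. Replacing it can lower expression and cut activity after activation roughly fourfold, making good sites look poor.
2. Assemble signal peptide, propeptide, PSA site and mature trypsin, in that order. Cleavage must expose the exact mature N-terminus, which also removes the propeptide.
3. Record yield and activity per milligram separately, because a drop in both implicates the scaffold.
4. Before rejecting a site, test it with and without the propeptide, since the supporting evidence is narrow.
5. Exclude enterokinase, which still activates these constructs.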